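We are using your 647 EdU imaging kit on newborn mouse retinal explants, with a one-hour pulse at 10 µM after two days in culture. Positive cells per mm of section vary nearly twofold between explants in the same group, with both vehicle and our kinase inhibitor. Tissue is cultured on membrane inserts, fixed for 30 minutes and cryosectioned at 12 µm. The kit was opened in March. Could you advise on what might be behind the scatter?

The likeliest cause is where the sections come from. Proliferation in newborn retina declines from centre to periphery as a wave, ending centrally first, so position and section angle can change counts per mm considerably. A kit problem would more likely weaken a whole staining run.

- To control sampling, use sections through or near the optic nerve head, count central and peripheral regions separately, and average three or four sections per explant. Report EdU as a percentage of neuroblastic layer nuclei, since explants flatten unequally.
- Explant health is the next candidate. Exclude folds and damaged edges, keep tissue orientation and medium level consistent, and match pup ages. Splitting each pup's eyes between vehicle and inhibitor allows a paired comparison.
- EdU access may be uneven. Premix it in warm medium, remove bubbles beneath the inserts, add a small drop on top, and stagger pulses so each lasts one hour.

To distinguish these, recount existing images at matched positions, normalised to nuclei. If the scatter shrinks, it was sampling or geometry. Otherwise, stain adjacent sections for Ki67 and cleaved caspase-3. Low Ki67 or extensive death suggests culture problems, whereas normal Ki67 with faint EdU suggests labelling or detection.

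If the signal is faint, prepare the buffer additive fresh, discard any stock that has browned, and use the reaction cocktail within 15 minutes.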